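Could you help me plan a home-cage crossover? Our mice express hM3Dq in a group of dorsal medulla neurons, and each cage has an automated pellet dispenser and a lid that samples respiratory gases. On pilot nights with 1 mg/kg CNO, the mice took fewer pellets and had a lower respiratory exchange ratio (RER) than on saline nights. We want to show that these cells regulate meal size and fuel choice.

Build several doses into the crossover. At 1 mg/kg, these neurons may be driven hard enough to cause a torpor-like state, which also reduces pellet taking and RER. Receptor-negative controls cannot exclude this, because the targeted cells produce it.

Give each mouse saline and 0.03, 0.1, 0.3 and 1 mg/kg on separate nights. Plot energy expenditure hourly, and measure body temperature before injection and 2 and 24 hours afterwards. Analyse meals and fuel choice at the lowest effective dose that leaves both unchanged. If none does, report the feeding and metabolic effects together.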